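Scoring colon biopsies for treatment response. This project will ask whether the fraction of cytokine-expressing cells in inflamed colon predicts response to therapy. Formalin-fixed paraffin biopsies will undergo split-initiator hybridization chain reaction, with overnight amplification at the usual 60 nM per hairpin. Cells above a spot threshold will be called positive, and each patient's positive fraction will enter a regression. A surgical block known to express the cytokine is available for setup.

Overnight amplification at 60 nM can leave nonspecific spots in this material. Any that lift negative cells over the threshold will distort the fractions entering the regression, so settle the concentration first.

1. Cut adjacent sections from the surgical block, so that expression is similar across conditions.
2. Amplify overnight at 6 and 60 nM of each hairpin, both with and without probes. This is the key step, since the probe-free sections show signal that cannot be credited to cytokine detection.
3. Leave the hairpins off another section to reveal autofluorescence. Add probed tissue lacking the target, if available, to reveal off-target signal.
4. Quench and image everything alike, because a changed exposure can imitate an improvement.
5. Examine retained spots as well as background. Dilution may clean the image without costing detection, but a scarce cytokine transcript leaves little room for loss.
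6. Score the cohort at 6 nM if true spots persist with low background. Retain 60 nM if its controls are clean and dilution loses true spots. If both disappoint, try 20 nM or a shorter incubation at 60 nM before using patient sections.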